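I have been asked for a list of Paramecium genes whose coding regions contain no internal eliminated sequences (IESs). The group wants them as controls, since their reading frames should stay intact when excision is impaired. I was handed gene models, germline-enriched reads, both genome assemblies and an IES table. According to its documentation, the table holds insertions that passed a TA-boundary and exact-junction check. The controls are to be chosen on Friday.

Two IESs with only a few retained bases between them usually align as a single insertion. A junction check then drops both, because one cut also deletes the spacer. If I simply subtract the table from the gene list, a twice-interrupted gene could become a control.

So I need the rejects first. I will regenerate them, scan candidate genes for piles of read-alignment ends, and reassemble any pile without an insertion. At each junction I will look for a close pair of somatic TAs, from one base apart up to my aligner's resolving distance, and seek the identical stretch inside the germline segment.

I can enter two IESs when both have TA boundaries, each measures roughly 26 bp or more including one TA, and together they account for the net insertion and restore the somatic sequence exactly. I also want reads over the spacer and outer junctions.

I don't know how common pairs are or how reliable splitting is, so I will request sequencing of a few sites from separate DNA. Genes with confirmed or ambiguous pairs stay off Friday's list.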